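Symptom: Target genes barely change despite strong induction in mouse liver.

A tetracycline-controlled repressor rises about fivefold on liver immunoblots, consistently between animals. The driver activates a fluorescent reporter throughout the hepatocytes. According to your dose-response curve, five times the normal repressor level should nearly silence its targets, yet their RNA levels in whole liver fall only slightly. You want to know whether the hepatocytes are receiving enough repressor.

Possible cause: The repressor may be concentrated in a minority of hepatocytes, even though the reporter reaches them all. Homogenizing hides this. If only a tenth of the cells respond, even complete silencing within them removes only about a tenth of a target's RNA.

Check: Stain liver sections for the repressor or its tag, using induced and uninduced mice treated exactly as for the blots. Select cells by a nuclear counterstain so that dark ones count, subtract background, and avoid saturation. Define positives against the uninduced sections and calculate their proportion, f, per mouse. The frequency of this fault is unknown, so let the sections decide.

Action: If hepatocytes rise in unison, retain the blot ratio and look for another explanation. If only some rise, estimate their level as R = 1 + (B − 1)/f, where B is the blot ratio. This presumes similar sizes and baselines, with the others unaffected. Unresponsive nonhepatocytes in the homogenate bias R downward. Predict target expression at R and at baseline, weight by f and 1 − f, and compare that total with your RNA data.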